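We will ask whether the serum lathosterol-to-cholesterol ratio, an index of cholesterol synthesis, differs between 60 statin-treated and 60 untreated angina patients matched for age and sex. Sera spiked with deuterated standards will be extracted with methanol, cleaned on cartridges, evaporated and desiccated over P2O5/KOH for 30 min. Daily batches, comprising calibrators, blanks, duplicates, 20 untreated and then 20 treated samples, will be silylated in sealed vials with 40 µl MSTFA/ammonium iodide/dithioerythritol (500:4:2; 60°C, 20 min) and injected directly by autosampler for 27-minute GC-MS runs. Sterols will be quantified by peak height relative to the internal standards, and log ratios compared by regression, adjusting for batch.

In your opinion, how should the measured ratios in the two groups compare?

My starting point is that statins inhibit HMG-CoA reductase, upstream of lathosterol. Serum cholesterol falls too, but lathosterol normally falls proportionally further, so the ratio should drop. I then need to ask whether the assay could fake or hide that.

The run order catches my eye. Forty samples at 27 minutes take 18 hours, and treated samples wait nine hours longer on average. Any decay of the derivatives would therefore track treatment, and adjusting for batch would not remove it. But how much decay is plausible? Sterol trimethylsilyl ethers are mainly threatened by water, and these extracts are desiccated, sealed and left in a large excess of silylating reagent, which scavenges moisture. They should last a day comfortably. The deuterated standards also share any losses and changes in instrument response. To mimic a statin effect, lathosterol would have to lose tens of percent relative to its standard without cholesterol doing likewise. My rough expectation for residual drift is a few percent.

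I also wonder about peak heights, since cholesterol is roughly a thousand times more abundant than lathosterol and elutes nearby. Overloading could flatten its peak or raise the baseline under lathosterol. However, deuterated cholesterol would largely share any broadening, the two sterols are routinely resolved, and serious nonlinearity would show in the calibrators. I see no reason for this to rival the drug effect.

So I expect the measured ratio to be clearly lower in the statin group, by roughly a third to a half and perhaps more with intensive treatment, reflecting reduced cholesterol synthesis. That corresponds to a treatment coefficient of about −0.4 to −0.7 on the natural log scale. Interleaving the groups would cost nothing, but I would expect the same conclusion from the plan as written.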